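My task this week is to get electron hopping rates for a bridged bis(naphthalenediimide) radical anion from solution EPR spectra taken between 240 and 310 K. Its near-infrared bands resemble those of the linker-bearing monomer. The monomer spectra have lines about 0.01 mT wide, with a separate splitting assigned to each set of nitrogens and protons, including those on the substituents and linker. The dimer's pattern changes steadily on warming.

I should run the ordinary two-site exchange fit with the monomer's measured couplings and widths. Trouble comes when an apparent width conceals proton couplings, which hopping averages while the simulation holds them fixed. That would call for ENDOR and a refitted residual width. Here every set of nuclei already has a resolved splitting, and the narrow lines leave no significant coupling hidden. ENDOR would add nothing I need. I will give each site all the assigned couplings, fix the monomer width for each temperature, and vary only k.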